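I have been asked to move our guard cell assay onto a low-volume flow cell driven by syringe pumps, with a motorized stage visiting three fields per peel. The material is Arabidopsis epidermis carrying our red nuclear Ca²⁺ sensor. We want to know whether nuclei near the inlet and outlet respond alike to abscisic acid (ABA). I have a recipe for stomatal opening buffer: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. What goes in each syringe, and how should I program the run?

The baseline syringe matters most. My instinct is to fill it with opening buffer, since 20 µM calcium sounds negligible. But in perfused Arabidopsis peels, guard cell nuclei show Ca²⁺ fluctuations in that buffer before they meet any ABA, and these depend on the added CaCl₂. A peel in a flow cell is still a perfused peel. I would be normalizing each field to an unsteady reference, and I could mistake background peaks for a difference between inlet and outlet.

Leaving CaCl₂ out of the recording buffer largely prevents this background, and nuclei still fluctuate after ABA. I don't need a chelator. That gives me this order of work:

1. I make two batches of buffer, one complete and one identical except that it has no CaCl₂.
2. I open the stomata in the complete batch for 3 h under constant light.
3. I prime the tubing with the second batch, mount a peel and start the flow.
4. I set the stage to return to each field every 10 s and collect 5 min of baseline.
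5. I switch to 20 µM ABA in that same recording buffer for 45 min. Separate peels get a switch to vehicle alone, so that I can see what changing syringes does.
6. I finish with 5 min of 100 mM CaCl₂ to confirm that the sensor responds.
7. I calculate (F − F₀)/F₀ for each nucleus, using its mean baseline fluorescence as F₀, and compare ABA with vehicle at each position.

Whether omitting calcium alters the size or shape of the ABA response is unsettled, so I will state the recording buffer when I report amplitudes.

The complete buffer stays in the opening dish. I will load four syringes: buffer without added CaCl₂, that buffer with ABA, that buffer with vehicle, and 100 mM CaCl₂.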